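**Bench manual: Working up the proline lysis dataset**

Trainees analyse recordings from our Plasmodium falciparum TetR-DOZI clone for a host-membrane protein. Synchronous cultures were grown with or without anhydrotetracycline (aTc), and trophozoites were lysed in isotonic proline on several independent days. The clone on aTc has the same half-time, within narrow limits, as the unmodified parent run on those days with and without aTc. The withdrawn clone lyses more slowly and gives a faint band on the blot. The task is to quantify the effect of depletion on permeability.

Use the ordinary comparison of withdrawn and maintained cultures. That comparison misleads when an engineered line already transports poorly on aTc, since a loss common to both arms cancels out. Here the maintained clone lyses as fast as its parent, so it is a sound reference.

1. Confirm from the smear records that each day's cultures were at the same stage. Permeability rises as parasites mature, so a younger culture would lyse more slowly for that reason alone.

2. Read the half-time from each recording with the same fitting procedure. Consistent treatment of the starting signal and plateau keeps the analysis from introducing differences between arms.

3. Convert each half-time to a permeability measure, P = 1/half-time. Slower lysis means slower solute entry, so the reciprocal makes larger values correspond to greater transport.

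4. Average technical repeats within each day. They come from one culture and do not count as independent observations.

5. Calculate W = P(without aTc)/P(with aTc) for the clone on each day. Pairing in this way limits the influence of blood batch and assay conditions.

6. Average the logarithms of the daily ratios, calculate a 95% confidence interval and transform back. The log scale treats a halving and a doubling symmetrically.

7. Report W as the fraction of normal permeability remaining, and 100 × (1 − W) as the percentage lost. The clone-to-parent baseline ratio is about one, so multiplying by it leaves the estimate essentially unchanged. List that ratio and the product, with their intervals, from the existing recordings.

8. Show the blot beside the result, because it documents that withdrawal lowered the protein. The parent's unchanged half-time already shows that aTc itself does not explain the difference.

9. If the interval for W lies below one, conclude that depleting the protein reduces proline permeability. Describe this as the effect of knockdown, since some protein remains. No additional control lines are needed to interpret this ratio.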